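A rice leaf soaked in the clearing solution ClearSee becomes transparent enough to reveal its veins, yet its fluorescent reporter may have faded. Poor penetration of the fixative is a possible reason, and even reporters of similar colour fare differently. An improvement in access can thus carry a hidden loss that varies with the protein.

The following case concerns a teaching laboratory.

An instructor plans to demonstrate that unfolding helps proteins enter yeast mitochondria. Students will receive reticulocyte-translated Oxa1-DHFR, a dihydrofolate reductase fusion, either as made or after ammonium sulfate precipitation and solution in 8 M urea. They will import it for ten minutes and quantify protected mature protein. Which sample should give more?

Here too a whole sample is treated to ease access, and anything insecurely held may be sacrificed. Urea removes the barrier of folding much as clearing removes opacity, but it also threatens the targeting factors that accompany the precursor. The chemistry differs, so the leaf only warns of a loss without predicting its size. If the loss dominates, students will decide that unfolding hinders entry.

For this fusion, expect the untreated sample to win. Precipitation and urea decrease import with the strong Oxa1 and Su9 presequences, probably by separating them from lysate helpers. These precursors should stay in undiluted lysate and go directly into prewarmed, energised mitochondria. For the demonstration, choose a substrate that benefits, such as DHFR with the weak Atp5 presequence, and try it both ways before class.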